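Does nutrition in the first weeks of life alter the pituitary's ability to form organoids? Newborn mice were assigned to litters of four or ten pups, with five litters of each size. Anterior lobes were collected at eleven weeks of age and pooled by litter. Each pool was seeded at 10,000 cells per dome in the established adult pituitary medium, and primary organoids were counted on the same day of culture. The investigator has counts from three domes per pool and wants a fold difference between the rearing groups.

Begin with what produces a count. If a dome receives n cells, a fraction f can found an organoid, and the medium permits a proportion g of those to grow, the expected count is n × f × g. With n fixed, the ratio between groups equals the ratio of their f values multiplied by the ratio of their g values.

That second multiplier causes trouble when cells taken from neonates are compared with adult cells. The rich adult recipe holds neonatal cells back, so the ages appear too similar unless both are also grown in a reduced medium.

Here the treatment began in newborns, but the glands were collected at eleven weeks. Every dome contains adult cells in a medium developed for adult cells. There is no age mismatch to make g differ, and the ordinary ratio applies.

Average the three domes for each litter, giving five independent values per group. Compare their logarithms with Welch's t-test, then exponentiate the difference and its confidence limits. Report this as the fold difference in organoid formation in standard medium.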